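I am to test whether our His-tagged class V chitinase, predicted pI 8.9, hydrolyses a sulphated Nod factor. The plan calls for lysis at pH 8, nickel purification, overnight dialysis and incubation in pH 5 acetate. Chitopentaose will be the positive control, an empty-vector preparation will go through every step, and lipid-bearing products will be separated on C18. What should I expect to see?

The obvious worry is cleavage by a contaminating host enzyme, but the empty-vector preparation would expose that.

What bothers me more is that two reactions get one set of conditions, chosen by habit. If their tolerances differ, I will partly be measuring which one the habit suits. I remember that in platelet tests with one activating peptide, calcium-containing diluent beats plain saline in rested blood but apparently loses in freshly drawn blood. Nobody knows why, but the waiting time picks the winner.

So I expect chitopentaose to be cut, and I could well see untouched Nod factor even if the enzyme can cleave it. At least one basic class V chitinase behaves exactly so, perhaps through unsuitable assay pH or instability near its pI. My positive control would then tempt me to record a false negative.

I can't tell which step matters, so I will change all three. I'll lyse and elute at pH 7.5, then immediately add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. I'll drop the dialysis, since strong dilution will take care of the imidazole. Before writing "inactive", I'll run fresh enzyme at 0.25 µg/mL with 60 µM Nod factor in pH 7.0 phosphate for 12 hours at 37 °C.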